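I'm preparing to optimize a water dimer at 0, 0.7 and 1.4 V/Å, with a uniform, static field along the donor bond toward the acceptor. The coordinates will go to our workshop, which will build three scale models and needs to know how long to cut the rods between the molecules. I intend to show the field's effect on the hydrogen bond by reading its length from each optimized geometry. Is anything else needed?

Your plan is sufficient. Length misleads when it stands in for strength, because a water dimer binds more tightly above about 0.5 V/Å while its hydrogen bond barely shortens. Your workshop needs the spacing itself, and length is the right measure for that. Optimize all three dimers at the same level, such as CCSD/aug-cc-pVTZ, and measure from the donated hydrogen to the acceptor oxygen. Expect nearly equal values. Multiply them by the models' scale factor and send those dimensions to the workshop.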